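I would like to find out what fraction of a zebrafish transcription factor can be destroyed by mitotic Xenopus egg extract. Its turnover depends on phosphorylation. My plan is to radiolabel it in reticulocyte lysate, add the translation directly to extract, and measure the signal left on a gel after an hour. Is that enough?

Your final signal reflects both the extract and the state in which the protein leaves the lysate. Reticulocyte-translated mouse Myf5 is degraded less completely in mitotic Xenopus extract unless first treated with phosphatase. If your factor behaves similarly, direct addition would underestimate its degradation.

Split one translation into untreated, phosphatase-bead and plain-bead portions. Incubate the latter two for 30 minutes at 37°C, desalt all three, and assay them together. Divide summed bands by their time-zero total, and repeat. If all match, use untreated protein. If phosphatase differs from plain beads in either direction, report treated and untreated results.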